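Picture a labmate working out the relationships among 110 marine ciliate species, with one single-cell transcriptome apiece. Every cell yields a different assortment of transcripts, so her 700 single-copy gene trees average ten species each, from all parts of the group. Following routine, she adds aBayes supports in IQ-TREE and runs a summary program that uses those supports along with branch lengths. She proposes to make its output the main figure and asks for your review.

I would hold the figure until she has compared methods. Ten species out of 110 means that the average gene is missing about 91%, and scattered absences on that scale change which programs to use.

Her habit is reasonable for fuller data. Under simulated high lineage sorting and gene tree error, hybrid weighted ASTRAL does better than unweighted ASTRAL-III with 20–60% of species randomly removed. The order flips at 80%, for reasons still unidentified. How weighted methods rank on real data as thin as hers has not been settled.

Swapping in ASTRAL-III alone would carry a serious risk. Above 90% missing, it can fail to recover around 30% of branches, mainly because it leaves good splits out of its search. Asteroid is usually more accurate in that range, with unweighted ASTER next.

I recommend these revisions:

1. Tabulate the proportion of species absent from each gene, and record that those present span the group.
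2. Go back to the gene trees as they were before aBayes annotation. IQ-TREE resolves polytomies during that step, and an unweighted method would count any false branches at full strength.
3. Analyze those trees with Asteroid, unweighted ASTER and ASTRAL-III. If one topology comes out of all three, use it.
4. If there are differences, note ASTRAL-III's quartet score. Then rerun it on the same gene trees, supplying the Asteroid tree as a source of extra splits for the search.
5. Compare the two scores. An increase means that the original search was too confined, so the rerun should replace it.
6. Whatever the scores show, identify the clades that remain in conflict and label them uncertain in the figure and text.

If the full comparison is beyond her resources, she should base the ciliate figure on Asteroid.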